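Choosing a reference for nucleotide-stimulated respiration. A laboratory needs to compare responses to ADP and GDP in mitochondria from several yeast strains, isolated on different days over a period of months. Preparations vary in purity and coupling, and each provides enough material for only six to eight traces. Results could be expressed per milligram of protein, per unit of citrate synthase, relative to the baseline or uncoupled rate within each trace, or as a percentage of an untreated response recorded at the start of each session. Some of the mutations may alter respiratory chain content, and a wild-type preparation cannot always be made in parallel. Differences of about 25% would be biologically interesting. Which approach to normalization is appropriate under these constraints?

Normalize within each trace, using the uncoupled rate as the working reference, and make the ratio of the GDP response to the ADP response the primary comparison. Internal ratios cancel differences in loading and purity without requiring a parallel wild type. Define each response as the increase over the preceding baseline.

Report the first GDP trace separately. In fresh yeast mitochondria its increment can be several times the later, stable ones, and neither internal ratios nor balanced order cancels that drop. Check this in each strain at your GDP concentration, since it may not occur in all.

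With six to eight traces, use the end of that first trace to titrate FCCP, since excess inhibits respiration. Starting 15 to 30 minutes later, use the rest for two or three ADP and GDP pairs in balanced order, confirming that successive GDP responses agree before averaging. Keep substrate, ATP and magnesium constant, finish each trace with FCCP, and wash with ethanol and then BSA between runs. Divide each increment by its own uncoupled rate, then calculate the GDP to ADP ratio from neighbouring traces, at a consistent time after isolation.

No respiratory ratio is fully independent of chain content. A mutant with less chain capacity can show a higher GDP to ADP ratio with unchanged kinase activity, simply because its ADP response has a lower ceiling. Therefore, also report absolute baseline, stimulated and uncoupled rates per unit of citrate synthase, assayed together on frozen aliquots. Check that citrate synthase per milligram is not itself shifted, as respiratory defects can alter its expression. Where capacity differs, assay the kinase directly or partially inhibit wild-type respiration to match.

The other references are weaker. Protein is adequate only when purity is consistent, and the baseline is strongly affected by coupling. A single response at the start of the session passes its error to every result, can make all later GDP responses look inhibited and can erase the strain difference. An untreated reference is better suited to acute treatments within one preparation, taken once the response has settled and repeated throughout.

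Treat each preparation as one replicate, intersperse strains across the months, and include wild type whenever possible. Detecting 25% with 80% power takes about seven preparations per strain if the ratio varies by 15% between preparations, or four at 10%, so estimate that variation from the first few wild-type isolations.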